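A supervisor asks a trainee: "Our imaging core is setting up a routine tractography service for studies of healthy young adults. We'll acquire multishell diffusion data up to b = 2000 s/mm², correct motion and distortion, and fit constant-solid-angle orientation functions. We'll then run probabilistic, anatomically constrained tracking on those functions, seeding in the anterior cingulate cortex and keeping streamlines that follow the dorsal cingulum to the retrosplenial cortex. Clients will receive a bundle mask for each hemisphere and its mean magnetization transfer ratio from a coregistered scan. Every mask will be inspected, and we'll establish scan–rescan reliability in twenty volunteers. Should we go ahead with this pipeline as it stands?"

For this service to work, I need the orientation functions to resolve the cingulum, the streamlines to stay within it, and the resulting mask to sample the right tissue on the magnetization transfer map.

Staying within the bundle seems the most vulnerable step. Constant-solid-angle functions are broader than deconvolved fibre distributions, so probabilistic samples will scatter more. The corpus callosum lies directly beneath the cingulum, and a streamline could drift into it, pulling heavily myelinated voxels into the mask and raising the mean. Because that error could repeat on every scan, good reliability wouldn't exclude it.

But I have to check whether such a streamline would be kept. Callosal fibres run left to right here, nearly perpendicular to the cingulum, which is the easiest geometry to resolve at b = 2000. A streamline that follows them heads across the midline or out laterally and fails the requirement to follow the dorsal cingulum to retrosplenial cortex. Scatter therefore mostly costs me streamlines, leaving perhaps a thin fringe of boundary voxels, and substantial leakage would show on inspection. I would worry more about fanning branches or sharp turns, but this segment is a thick, coherent, gently curved bundle. Nor do I need streamline counts to mean anything, since clients receive only a mask and an average.

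That leaves the tissue being sampled. Adjacent cingulate grey matter could lower the ratio, but anatomical constraints keep the paths in white matter up to their endpoints, and distortion correction and coregistration address misalignment. Healthy young adults should have little atrophy or lesion burden to upset segmentation. Some partial volume remains, as in any tract average, and twenty rescanned volunteers will give a useful estimate of how much the measurement varies.

I see little risk that this method would materially misrepresent this bundle in this population, so I would go ahead with the pipeline as it stands.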